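Guide RNAs made from a genetic switch called the U6 promoter collect in the cell's nucleus. That is awkward when their partner, the RNA-cutting protein Cas13, awaits them outside it, and perfectly good guides can look like duds.

Neuroscientists meet a related nuisance in cultured locust neurons, which expel or pack away several common calcium dyes. The dye no longer samples the fluid it should report on, and responses look feeble. In each case, misplacement passes for poor performance.

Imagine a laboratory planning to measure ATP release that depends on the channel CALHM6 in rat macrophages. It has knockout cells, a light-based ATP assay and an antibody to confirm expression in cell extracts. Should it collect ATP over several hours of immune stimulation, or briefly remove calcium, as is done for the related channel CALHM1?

An extract erases geography, and molecules work only where they meet their task. As the guide must reach Cas13 and the dye must stay in the cytosol, a release channel must reach the cell's surface. Otherwise normal and knockout cells will look misleadingly alike.

In mouse macrophages, brief calcium removal reveals no release even with ample CALHM6, probably because it waits inside until summoned. For rats this is a suspicion, best settled by a small side-by-side pilot. Make the slower method the first choice: three hours in normal calcium with the microbial signals poly(I:C), at 50 µg/ml, and LPS, at 100 ng/ml. Keep 1 mM ARL 67156 present to preserve ATP, and look for a rise over unstimulated cells that shrinks in the knockout.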